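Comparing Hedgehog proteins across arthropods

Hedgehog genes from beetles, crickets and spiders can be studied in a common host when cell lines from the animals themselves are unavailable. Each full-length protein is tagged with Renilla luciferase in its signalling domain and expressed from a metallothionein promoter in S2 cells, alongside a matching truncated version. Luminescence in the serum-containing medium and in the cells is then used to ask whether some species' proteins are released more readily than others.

Such a ranking may partly reflect the host's nutrition. Hedgehog matures through a self-cleavage reaction that uses up cholesterol, and S2 cells synthesise no sterols. A strongly expressed protein can exceed the supply from serum and collect as precursor in the endoplasmic reticulum. It then appears firmly anchored when it has yet to acquire cholesterol at all. The chief precaution is to supply extra cholesterol in advance and maintain it throughout expression.

1. After transfection, add a water-dispersible cholesterol concentrate to complete Schneider's medium. Begin with 1×, which is 4 µL per mL of a 250× stock, and allow five days.

2. Renew the supplement whenever medium is replaced, for truncated and full-length constructs alike. Induce with 100 µM copper sulfate in fresh cholesterol-containing medium, and harvest after 36 hours.

3. Establish the dose using 0, 0.5×, 1× and 2×. Probe lysate blots for the tagged signalling domain and calculate f = processed/(processed + precursor). The fly fusions run near 56 and 80 kDa, but other species may differ. Select the lowest common dose at which processing levels off in healthy cells.

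4. Calculate R = medium activity/lysate activity, following cell health with cytoplasmic firefly luciferase. Relief of a shortage raises f and R for a full-length protein without raising R for its truncated partner. Where possible, test carrier alone, as cyclodextrin could alter release.

5. Tabulate dose, f and R for each species. If precursor and product are equally luminescent and only product escapes, R/f estimates release relative to the mature pool. When half the cellular protein is precursor, R is about half that value.

Support for supplementation comes from overexpressed fly Hedgehog fusions, so use the dose series to verify it for each new protein. Corrected ratios still include trafficking differences and do not measure anchor strength. Palmitoylation requires a separate test.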